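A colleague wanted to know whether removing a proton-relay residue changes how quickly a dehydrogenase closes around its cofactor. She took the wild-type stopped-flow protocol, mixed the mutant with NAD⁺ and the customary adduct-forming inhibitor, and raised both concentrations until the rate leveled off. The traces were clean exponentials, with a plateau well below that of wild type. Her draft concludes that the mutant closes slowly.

The conclusion is premature. The inhibitor traps the closed enzyme, but after binding it must lose a proton and form an adduct. That chemistry is first-order, so extra inhibitor cannot hurry it. A damaged relay can make it rate-limiting while the traces still look perfect.

She should repeat the measurement with chemically different traps, because a step preceding trap binding must have the same rate constants with all of them. For an alcohol dehydrogenase, useful choices are trifluoroethanol, which deprotonates without forming an adduct, and caprate, which is already ionized.

She should follow tryptophan quenching, vary both cofactor and trap, and extrapolate to saturation, treating wild type identically. A large loss confined to one trap implicates that trap's chemistry. Closing and reopening constants should then come from a global numerical fit of the fastest trap's progress curves, with a fluorescence factor for each enzyme species.

Those constants remain model-dependent, since they assume binding follows closure and even the fastest trap may partly limit the rate. If the traps agree, her original assay stands.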